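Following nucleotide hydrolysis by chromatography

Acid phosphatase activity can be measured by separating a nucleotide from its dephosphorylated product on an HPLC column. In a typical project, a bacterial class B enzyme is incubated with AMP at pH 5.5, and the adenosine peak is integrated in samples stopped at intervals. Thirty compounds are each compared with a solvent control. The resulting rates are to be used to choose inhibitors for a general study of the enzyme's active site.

Every incubation in this design shares one acidic pH. However accurately the column measures product, it cannot reveal inhibition that appears only under other conditions, and a ligand that stimulates in acid may inhibit at pH 8. Repeat all thirty incubations in Tris at pH 8, adding enzyme or time to obtain measurable linear rates. Divide each blank-corrected rate by the solvent control at that pH, and retain compounds that reproducibly inhibit in either condition. Evidence for reversal is sparse and comes from an artificial substrate, so these paired runs must establish whether it occurs with AMP.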